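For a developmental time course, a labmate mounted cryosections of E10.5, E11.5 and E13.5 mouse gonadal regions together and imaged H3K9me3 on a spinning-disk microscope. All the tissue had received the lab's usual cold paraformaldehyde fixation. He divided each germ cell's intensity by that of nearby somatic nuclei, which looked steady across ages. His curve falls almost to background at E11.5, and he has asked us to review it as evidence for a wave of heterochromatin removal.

The fall could come from sample preparation. Routine fixation is adequate for H3K9me3 at E10.5, but at E11.5 it can leave germ cells falsely blank while somatic cells stain normally. Neither sharing a slide nor dividing by the neighbours corrects an error confined to one cell type and dependent on age.

He should repeat the series with additional fixation, which preserves the signal. Cryosections remain the right material, with the E11.5 tissue staged at 44–47 somites and fixed for three hours in ice-cold 4% paraformaldehyde. After thawing the slides and clearing the embedding medium with PBS, he should post-fix every stage for 30 minutes at 37 °C, reasonably in 4% paraformaldehyde again, and rinse in PBS. A duplicate series given just ten minutes at room temperature will show whether the dip depends on fixation. These sections need no heat retrieval.

Next he should block in 2% BSA and 5% donkey serum in PBS for 30 minutes at room temperature. Primary antibodies go on overnight at 4 °C, pairing H3K9me3 with OCT4, or with TRA98 at E13.5, followed by secondaries and DAPI.

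Any remaining difference needs confirming in nuclear spreads. For these, he should dissociate fresh, pooled gonadal regions with a trypsin-like enzyme for six minutes at 37 °C and wash in PBS containing 5% serum. The cells then dry slowly on slides coated with 1% paraformaldehyde and 0.15% Triton X-100, pH 9.2, before staining.

With acquisition settings held constant, he should compare mean intensities in whole nuclei and in above-background regions overlapping dense DAPI. Fainter DAPI foci alone prove little, since germ cell pericentromeres are less clustered.

A modest reduction at E11.5 is the likely outcome. Evidence for the rescue in sections is only qualitative, so the spreads matter, and he should claim removal only if they and the post-fixed sections both show it.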